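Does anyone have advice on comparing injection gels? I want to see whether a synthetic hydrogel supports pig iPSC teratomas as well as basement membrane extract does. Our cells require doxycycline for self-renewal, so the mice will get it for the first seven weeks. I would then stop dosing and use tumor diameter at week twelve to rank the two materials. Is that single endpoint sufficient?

No, because a small tumor at week twelve could reflect either poor support from the gel or tissue lost after dosing ended. Teratomas made by doxycycline-dependent pig iPSCs can get smaller within days of withdrawal, even after an induction as long as yours, and can be about half as wide a week later. I wouldn't assume every line does it, as we have only anecdote from one, but it could make two good gels look useless.

Compare tumor take and diameter at week seven, while all the mice are still on doxycycline. Allow extra animals, since perhaps only half will grow tumors. Then, within each gel group, continue dosing some tumor-bearing mice and give the rest plain water. Measure daily so you can tell whether any decline is tied to withdrawal, and stain both sets for donor-derived markers of the three germ layers.

Use the week-seven measurements to rank support for growth. Let stable or growing grafts continue within your size limits, and harvest shrinking ones within about a week of stopping the drug.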